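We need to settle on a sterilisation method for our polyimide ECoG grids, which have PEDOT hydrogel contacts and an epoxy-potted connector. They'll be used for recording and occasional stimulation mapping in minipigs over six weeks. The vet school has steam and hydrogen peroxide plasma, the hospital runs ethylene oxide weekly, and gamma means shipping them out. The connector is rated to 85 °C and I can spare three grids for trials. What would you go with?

I'd go with ethylene oxide. It runs well below your connector's limit, penetrates around potted parts, and is generally kind to polyimide. Its main drawback is residual gas in the hydrogel and epoxy, which calls for generous aeration.

Ask for the low-temperature cycle, usually around 37 °C, with a biological indicator and at least 48 hours of heated aeration. Rinse the grids in deionised water and send them dry, supported in trays inside breathable pouches, with the connectors uncapped. Avoid leaving saline on them, because chloride reacts with the gas to form ethylene chlorohydrin. Confirm that the hospital accepts devices for animal use, and sterilise about two weeks before surgery to allow for further airing or a repeat run.

Use all three spares on this method. Record microscopy, impedance spectra, voltammetry and voltage transients at your mapping settings, then dry and rehydrate one first to separate drying damage from gas damage. Give two grids one cycle and the third two cycles, in case you ever need to resterilise. After rehydration, reasonable criteria are no cracking or lifting, no leakage between channels, impedance and charge storage within about 20% of baseline, and polarisation within the water window. Soak two in PBS at 37 °C for six weeks with occasional pulsing. Reserve one single-cycle grid for residual or cytotoxicity testing, before any soaking washes the evidence out.

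Drying and ethylene oxide can lower the charge injection limit of PEDOT/PVA-taurine even when charge storage looks unchanged. Your hydrogel may differ, so measure the limit before and after, raising current at your mapping pulse width until polarisation reaches −0.6 V against Ag/AgCl. Plan mapping currents from the sterilised value, and recheck polarisation once implanted.

If the hydrogel can't tolerate drying, gamma at 25 kGy is the fallback because grids can be treated wet, though it can alter crosslinking and conductivity and needs its own trial. Steam at 121 °C exceeds the connector rating, and I'd avoid peroxide plasma because it can overoxidise PEDOT.

On the day, rehydrate the contacts in sterile saline for about 30 minutes, or however long impedance took to settle in your trial, keeping the connector dry.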